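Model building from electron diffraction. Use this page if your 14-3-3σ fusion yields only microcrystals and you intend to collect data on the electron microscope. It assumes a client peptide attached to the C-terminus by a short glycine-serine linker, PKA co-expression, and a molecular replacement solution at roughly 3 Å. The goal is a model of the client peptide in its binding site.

1. Leave the peptide out of the first map. Borrowed coordinates impose a residue and a direction, yet one low-resolution structure suggests that an apparently phosphorylated linker serine can bind backwards in these fusions. Changing the beam does not remove that possibility.

2. Generate neighboring molecules, because a tail often occupies another dimer.

3. Trace from the conserved C-terminal tryptophan, calling it zero, and count to the residue in each pocket. This step matters most, since a pocket peak alone could even be sulfate.

4. Check reach between alpha carbons. Residue n cannot be farther than 3.8 × n Å from the tryptophan, so a long span eliminates early residues. A short span still allows a later one on a loop.

5. Where the map is unclear, refine all candidates in both directions and compare omit maps. Use identical restraints and electron scattering factors to keep the comparison fair.

6. Accept the client motif if it traces forwards. Otherwise, mark the assignment as ambiguous until resolved, and send the protein for phosphate mapping by mass spectrometry.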